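A template-switching assay is supposed to count a reverse transcriptase's moves from a donor strand to an acceptor, using product length. Unfortunately, moving to another donor can give much the same length, and those molecules swell the count. Sort by one property, and you pool everything that happens to share it.

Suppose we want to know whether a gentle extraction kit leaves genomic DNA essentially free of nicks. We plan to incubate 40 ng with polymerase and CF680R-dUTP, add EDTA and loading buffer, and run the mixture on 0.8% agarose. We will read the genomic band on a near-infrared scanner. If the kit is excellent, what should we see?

You may predict darkness, but we are sorting by mobility alone, and will pool everything fluorescent that moves like DNA. Labeled nicks are our acceptor switches. Our unwanted donor switches are impurities in the CF680R-dUTP stock, which are known to run with genomic DNA, far behind free nucleotide. Even undamaged DNA can therefore show a convincing band, and we could reject a good kit.

We need no sequencing to separate these two, because gel filtration does it. Send each stopped reaction through a P30 spin column before it goes on the gel. Treat no-DNA and no-polymerase controls identically, check that they are almost dark, and subtract the no-polymerase signal before judging the kit.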